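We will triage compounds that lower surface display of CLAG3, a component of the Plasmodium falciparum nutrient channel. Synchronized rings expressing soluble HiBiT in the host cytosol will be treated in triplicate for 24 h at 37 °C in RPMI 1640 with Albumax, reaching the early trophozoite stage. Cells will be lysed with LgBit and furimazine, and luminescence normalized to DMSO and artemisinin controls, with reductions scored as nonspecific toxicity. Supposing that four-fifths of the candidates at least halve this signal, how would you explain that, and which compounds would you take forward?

Let's follow the sample through the steps. Lysis opens the compartments, so we measure total reporter wherever it sits. Simply trapping it inside the parasite should not remove the signal. A drop mainly means that less was made, as happens when rings die or stall.

Could the medium make a useful compound look toxic? Less CLAG3 at the surface could restrict nutrient uptake, but standard RPMI is nutrient-rich, and parasites tolerate CLAG3 loss well in it. We also stop at early trophozoites, when channel activity is only becoming important. Starvation is therefore unlikely to halve the signal. A broad block of protein export could arrest growth and be discarded, but that would not be selective for CLAG3.

What about the other ingredients? Albumax binds hydrophobic compounds, so we keep it at the primary screen's concentration. Haemoglobin absorbs the blue light, detergent can alter enzyme activity, and DMSO can slow growth, but all are matched in the controls and cannot explain compound-specific losses on this scale. Residual compound could inhibit LgBit complementation or furimazine turnover. That would mislabel some compounds as toxic, but we would want to reject those anyway. Artemisinin simply defines the signal left when development stops.

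So we would read the four-fifths as mostly general inhibitors of parasite growth or metabolism, with some detection inhibitors among them. That proportion is unsurprising, because stopping a ring from maturing is the easiest way to lower surface CLAG3. We take forward the remaining fifth, favouring compounds that leave this reporter near DMSO levels while strongly lowering surface CLAG3 at the same concentration. We then confirm that separation with paired dose responses, normal staging on smears, and an independent measure of surface CLAG3 or channel activity.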